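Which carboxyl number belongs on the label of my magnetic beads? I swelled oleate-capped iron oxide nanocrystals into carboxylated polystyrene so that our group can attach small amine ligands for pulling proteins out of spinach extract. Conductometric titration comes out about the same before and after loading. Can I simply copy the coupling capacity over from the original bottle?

No, the magnetic batch needs its own measurement. Oleate-capped quantum dots accumulate on the outside of such beads and can remove roughly two-thirds of the coupling capacity, probably by binding carboxyls. Titration hides this, apparently because oleate adds groups accessible only to protons. Whether iron oxide does the same is uncertain, but the shared coating is good reason to check.

Assay replicates of both bead stocks, including controls without EDC. Treat about 5 mg with excess EDC/sulfo-NHS in pH 5 MES for an hour, then with the cleavable amine N-APPA overnight in pH 8 phosphate. Raise its dose until the result levels off. After washing, cleave for 45 minutes in about 4 mM TCEP. Remove the beads, which would distort the reading, and combine the liquid with two rinses.

Measure blank-corrected absorbance A at 343 nm. Your label value in nmol/mg is 10⁶AV/(8,000lm), for V mL of liquid, an l cm path and m mg of beads. Bulkier ligands may reach fewer sites.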